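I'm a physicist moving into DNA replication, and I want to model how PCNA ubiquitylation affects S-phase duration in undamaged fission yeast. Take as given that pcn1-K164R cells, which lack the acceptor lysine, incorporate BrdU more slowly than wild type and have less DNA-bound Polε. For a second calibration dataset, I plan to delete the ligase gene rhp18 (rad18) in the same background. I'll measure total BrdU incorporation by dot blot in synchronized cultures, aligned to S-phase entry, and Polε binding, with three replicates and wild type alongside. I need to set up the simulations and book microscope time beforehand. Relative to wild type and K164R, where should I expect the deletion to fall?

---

The obvious expectation is that the deletion matches K164R. Rhp18 is the main ligase that monoubiquitylates PCNA at lysine 164, so removing either enzyme or acceptor should eliminate essentially the same signal. That logic works well for tolerance of DNA damage.

But these cells are undamaged, and the two strains contain different clamps. The deletion leaves normal PCNA, whereas K164R changes all three subunits of every ring. The substitution blocks other modifications at that site, including any SUMO attachment, and could itself subtly alter the clamp's behavior. The given phenotypes therefore need not come from missing ubiquitin.

The reduced Polε binding helps me choose. I can readily picture ubiquitin helping to retain PCNA and support Polδ during lagging strand synthesis or gap filling. Polε, however, is held at forks mainly by the CMG helicase and binds PCNA comparatively weakly. Having less of it on DNA suggests fewer active forks or a broader replisome disturbance, which is less easily explained by ubiquitin loss alone. Also, delayed gap filling involves little DNA and might barely register in total BrdU.

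Could the deletion instead be worse than K164R? That would need an important additional role for Rhp18 in normal replication, and nothing here points to one. Differences in cell cycle entry could mimic slower synthesis, but aligning to S-phase entry largely removes them.

I therefore expect the deletion to fall closer to wild type than to K164R, with near normal Polε binding and a BrdU deficit that three dot blot replicates may not resolve. My confidence is moderate, since this is a mechanistic inference and results on this comparison differ between labs. I would set up the simulations with a small ubiquitylation effect, allowed to be zero, plus a separate K164R-specific defect, and book microscope time on the assumption that the deletion will be hard to distinguish from wild type.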